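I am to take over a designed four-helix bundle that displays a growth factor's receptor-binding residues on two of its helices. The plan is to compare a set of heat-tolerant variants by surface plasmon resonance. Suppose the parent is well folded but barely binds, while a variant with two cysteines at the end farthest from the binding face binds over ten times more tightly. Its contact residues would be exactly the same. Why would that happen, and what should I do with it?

I shouldn't dismiss such a result. A scaffold-only disulfide far from a grafted motif can raise apparent affinity more than tenfold and beat pairs beside the motif, even in a parent that melts near 70°C. That is established for one far-end pair in a designed three-helix bundle. With four helices, I have to find the best site by experiment.

The reason is unsettled. Perhaps the parent seldom holds the motif in its binding shape, and tying the helices together makes that shape more common, but nobody has tested this. Less likely, some disulfide-linked dimer could be gripping two receptors on the chip. Melting curves won't choose a variant for me, since a design can be helical at 90°C and not bind.

First I'll check that the graft has every essential contact and no clashes, and fix any such fault. I also need to know where it will be used, because reducing conditions would call for a redesigned core instead.

Then comes the part that matters most. I'll make several variants with one disulfide each, spread across the bundle, including a scaffold-only pair joining the far ends of the two motif-bearing helices. Each pair must sit at bonding distance and spare the receptor contacts. Every variant gets a binding measurement, even one meant only for stability.

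Extra cysteines can mispair, so I'll purify monomers by size exclusion and verify them on a non-reducing gel. I'll run each over a concentration series alongside the parent and the natural growth factor. If the growth factor fails, I fix the assay. If no variant improves, I confirm that the bonds formed, then try other sites or redesign.

A winner won't tell me the mechanism, and it may still be far weaker than the natural protein. I'll confirm its affinity in solution before quoting it, rerank in solution if the gain vanishes, and keep the tightest monomer.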